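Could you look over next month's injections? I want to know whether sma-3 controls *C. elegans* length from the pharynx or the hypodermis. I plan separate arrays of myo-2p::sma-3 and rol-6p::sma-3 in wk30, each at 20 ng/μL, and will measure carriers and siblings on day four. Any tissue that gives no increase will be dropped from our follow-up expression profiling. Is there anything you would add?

Change your rule for dropping a tissue. The rol-6 construct can give no increase on its own and yet improve rescue when pharyngeal constructs accompany it, so you could discard the hypodermis by mistake.

Make pCS223, which is elt-3p::gfp::sma-3, your main hypodermal test. Your 20 ng/μL is fine. Look for partial rescue, on the order of a fifth over siblings, and include native-promoter sma-3 for scale. Keep the plates at 20°C and measure at both 96 and 120 hours after egg laying, since these mutants lag.

If rol-6 disappoints, more DNA won't cure it. Inject it together with myo-2p::sma-3 and marg-1p::sma-3 and ask whether the trio beats the pair. A gain won't tell you the mechanism, as sharing an array might simply boost expression.

Not every lab sees the same pattern, so also compare all three promoters, rol-6, elt-3 and native, on one cassette with matched dose and marker. Keep rol-6 if several healthy lines rescue. Otherwise, proceed with elt-3 and the combination, and hold the hypodermis in your profiling plan meanwhile.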